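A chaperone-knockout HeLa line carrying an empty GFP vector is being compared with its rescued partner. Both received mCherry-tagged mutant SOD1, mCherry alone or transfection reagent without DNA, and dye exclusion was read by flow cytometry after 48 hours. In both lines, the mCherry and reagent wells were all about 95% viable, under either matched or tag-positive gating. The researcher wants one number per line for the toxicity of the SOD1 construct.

The telling detail is that mCherry wells are as viable as reagent wells in both lines, including the knockout that carries the GFP vector. The choice of denominator follows from this.

Let b be a line's viable fraction after reagent alone. Introducing and expressing the tag multiplies it by a factor t, and attaching mutant SOD1 multiplies it by a further factor s. The three measurements are therefore:

V(reagent) = b

V(tag) = b × t

V(SOD1) = b × t × s

Dividing the third by the second gives s, whereas overall survival relative to reagent is t × s. These diverge when cells with weak protein quality control die from overexpression itself. In that event t falls only in the knockout, and reporting s alone conceals part of its vulnerability.

Here t is about 0.95 / 0.95 = 1 in both lines, so the division discards nothing. Go ahead and calculate V(SOD1) / V(tag) for each replicate, then compare the lines. This usual ratio also has the advantage of comparing transfected cells with transfected cells. Attributing any toxicity to the mutation would additionally require wild-type SOD1.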